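A magnet collects unbroken magnetic bacteria along with the iron-rich particles released from their neighbours. When particle yield is judged by total iron, a poor extraction can therefore outscore a good one, probably because the intact cells bring along both trapped particles and other iron.

Calipers closed on a mouse's cheek span muscle as well as tumor. They can report a sizeable growth where almost none exists, and the inflated starting value makes a large fold-change look small. Repeating the measurement preserves the error.

Each reading includes more than its name admits, and misleads most when the target is scarce.

**Exercise**

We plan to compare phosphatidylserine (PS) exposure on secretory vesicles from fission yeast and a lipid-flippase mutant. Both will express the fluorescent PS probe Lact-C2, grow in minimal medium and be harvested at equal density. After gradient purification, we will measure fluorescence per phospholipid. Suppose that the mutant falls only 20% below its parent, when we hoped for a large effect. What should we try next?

**Solution**

The plan assigns an entire signal to one component. Any other contribution will remain when that component disappears, cushioning the fall. Fluorescence corresponds to total iron or caliper volume, and any PS-independent light to cellular iron or muscle. We could thus overestimate the mutant's PS and dismiss an important flippase.

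In budding yeast grown in synthetic medium, PS-free vesicles can give roughly two-thirds of the normal signal, on limited evidence. This background varies with medium and is unexplained, so unlike intact bacteria it offers no known contaminant to remove. In fission yeast it is a suspicion to test.

Prepare vesicles from a PS-synthase deletion, equivalent to budding yeast cho1Δ, expressing the same probe. Grow all strains in the same ethanolamine-supplemented medium. Express the mutant and PS-free readings as fractions of the parent's, r and b, and calculate (r − b)/(1 − b) for each preparation, assuming equal backgrounds and a linear response. If b proves to be 0.67, the 20% drop implies losing about 60% of exposed PS.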